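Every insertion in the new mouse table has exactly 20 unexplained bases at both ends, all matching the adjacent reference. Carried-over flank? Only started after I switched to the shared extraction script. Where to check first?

Yes, it's almost certainly carried-over flank. Target-site duplications vary in length, so exactly 20 bases on every insertion points to padding in the shared script. Start by searching the script and its config for 20, flank, pad, slop or window.

The possibilities, likeliest first, are these:

1. The script pads the interval by default, probably to help with alignment or finding target-site duplications. Look for something like bedtools slop -b 20, or start minus 20 and end plus 20. Set the padding to zero for the table's sequences.
2. It is reading coordinates that were already padded upstream. If the input intervals are 40 bases longer than the caller's insertion lengths, point it at the original breakpoint columns or file.
3. It adds flank for a realignment step and then exports that intermediate sequence. If the padding is needed internally, leave it in and trim at export.

To tell them apart, run one well-characterised insertion from an older table through both scripts with identical input, printing the interval and sequence length at each step. The place where it gains 40 bases is your culprit. If both scripts return the longer version, look upstream at the input. Removing 20 bases from each end should reproduce the old sequence exactly, and checking a minus-strand insertion too will catch any orientation or off-by-one problem.

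I'd then re-extract the whole set, using an option for the padding so that you don't change the default for other users. If you can't alter the script, seqkit subseq -r 21:-21 will trim the FASTA. Keep the original, and check whether the table's coordinates are padded as well before adjusting them.

Recompute anything derived from those sequences, especially lengths, poly(A) tails, target-site duplications and transduction calls, since flank can masquerade as a short transduction. The insertion calls themselves should be fine if they were made before extraction.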